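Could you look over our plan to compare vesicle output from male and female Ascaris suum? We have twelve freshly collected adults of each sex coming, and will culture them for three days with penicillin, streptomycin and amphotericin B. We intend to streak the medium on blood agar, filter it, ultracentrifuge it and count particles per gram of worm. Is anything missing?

Add ciprofloxacin at 10 µg/mL to every wash and 5 µg/mL to the medium, renewing it daily alongside your other drugs. Gut worms can carry mycoplasma that survives your current mixture, passes filters and pellets with vesicles, so unequal contamination could look like a sex difference. Blood agar generally misses it, and endotoxin assays cannot detect it.

Test each flask's daily harvest by mycoplasma PCR, and count only those that pass both PCR and plating. Support for these doses is limited, so check motility and particle output with and without ciprofloxacin.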